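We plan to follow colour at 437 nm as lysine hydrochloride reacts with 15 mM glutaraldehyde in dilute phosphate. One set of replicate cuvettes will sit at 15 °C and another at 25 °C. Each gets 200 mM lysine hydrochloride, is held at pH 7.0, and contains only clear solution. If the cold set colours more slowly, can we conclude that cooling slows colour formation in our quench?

Light scattering is the usual objection to such readings, but your solutions are clear.

The large excess does call to mind cases where raising a dose also raises something that opposes it. More lysine hydrochloride means more salt, which is probably why, at 25 °C, 200 mM develops colour more slowly than 50 or even 20 mM. For that to confound a comparison, however, the groups must receive different amounts of reagent or salt. Yours receive identical amounts, and you aren't claiming that 200 mM is the fastest dose.

So yes, a reproducible lag would show that cooling slows colour formation in this mixture. Run it as planned. Bring the solutions to temperature before mixing, subtract the baselines, read every five minutes for half an hour, and report the two sets of curves with your recipe.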